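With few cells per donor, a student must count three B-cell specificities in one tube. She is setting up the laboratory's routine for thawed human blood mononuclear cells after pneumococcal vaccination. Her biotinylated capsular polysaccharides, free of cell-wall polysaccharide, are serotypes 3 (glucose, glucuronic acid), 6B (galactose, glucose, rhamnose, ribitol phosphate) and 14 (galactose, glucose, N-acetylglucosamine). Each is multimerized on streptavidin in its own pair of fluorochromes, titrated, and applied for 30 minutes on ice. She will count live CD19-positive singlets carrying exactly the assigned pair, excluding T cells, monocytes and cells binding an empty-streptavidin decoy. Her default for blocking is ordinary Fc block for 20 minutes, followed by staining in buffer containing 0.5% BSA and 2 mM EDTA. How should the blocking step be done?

For this count to work, the probes must bind B cells through their antigen receptors, and each specific cell must acquire only its assigned colours.

The first condition is reasonably well protected. Cell-wall polysaccharide is absent, so there is no need to absorb out reactivity to it. Washing and Fc block limit the contribution of passively held antibody, while EDTA suppresses calcium-dependent lectins and monocytes are excluded. Galectins do not need calcium and could recognize the galactose-containing units of serotype 14, but competing sugar could also displace the antibodies being sought, so it is a poor routine blocker. The shared glucose and galactose do not themselves imply cross-reactivity, since antibodies recognize linkage and shape. Cells recognizing streptavidin are handled by the decoy.

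The second condition rests on treating each multimer as a finished, inert reagent, and nothing stated establishes that. A biotinylated polysaccharide generally carries many biotins along its chain, and some can remain exposed after multimerization. The streptavidin can likewise retain vacant sites, and an empty decoy has them by design unless it has been quenched. Bound biotin will barely dissociate in 30 minutes on ice, but new bonds between vacant sites and exposed biotins form readily in the cold.

In one tube, therefore, a cell that correctly binds serotype 3 could also collect the serotype 14 multimer or the decoy. It would then fail the exact-pair gate or be discarded as a streptavidin binder. The expected error is a loss of true cells from plots that still look clean, possibly to a different degree for each serotype. Titrating the probes individually would not reveal this, and neither Fc block nor BSA prevents it. The extent is unmeasured, but splitting the sample is not an option, and free biotin cheaply closes the vacant sites without appreciably stripping assembled multimers over this period.

She should keep the 20-minute Fc block and the BSA/EDTA buffer, and add a biotin block of the reagents. After assembling each multimer, she should incubate it separately with a large excess of free D-biotin over streptavidin sites for about 15 to 30 minutes, treating the decoy identically. Only then should she combine them, with a few micromolar biotin maintained in the staining buffer.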